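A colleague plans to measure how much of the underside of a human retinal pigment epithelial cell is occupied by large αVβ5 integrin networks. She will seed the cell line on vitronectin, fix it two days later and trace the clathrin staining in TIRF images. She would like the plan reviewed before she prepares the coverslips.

A quick run could wrongly suggest that these cells have hardly any networks. In serum-grown mouse myoblasts, about four-fifths of network area lacks clathrin. Networks there appear within three days on fibrillar collagen I and by about ten on vitronectin, although those timings are not directly comparable. Her line forms networks, but its schedule needs checking. She should seed one batch, without β5 overexpression, equally on both coatings and score the fraction with networks at 24, 48 and 72 hours. She should then trace interconnected αV and stonin1 staining, measuring clathrin separately.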